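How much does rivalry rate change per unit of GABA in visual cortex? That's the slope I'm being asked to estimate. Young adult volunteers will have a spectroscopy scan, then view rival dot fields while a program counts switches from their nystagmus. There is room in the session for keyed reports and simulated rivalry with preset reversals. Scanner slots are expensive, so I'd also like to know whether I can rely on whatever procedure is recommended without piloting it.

My slope inherits any distortion in the rates. At least one detector of this kind reads high for slow switchers and low for fast ones while correlating near 0.9 with references. That would flatten a real GABA relation.

I'll collect reports and preset reversals spanning slow to fast, across the GABA range. For each reference, I'll plot detected rate with the identity line, marking lower- and higher-GABA volunteers. After matching events, with allowance for chance, I'll compare their hits, false detections, blinks and dropouts.

What holds without a pilot? The logic of those plots does, as does the rule to publish raw rates. Whether our program compresses, how much, and which matching window suits our lags must all be measured here, though the main sessions can supply that. I can't count on a fitted correction to restore true rates.

So I'll build calibration into every session. With agreement, I'll report the slope normally. With one flattened line shared across GABA levels against each reference, I'll call its magnitude a probable underestimate. If errors vary with GABA, I'll withhold the conclusion until another rate measure confirms it.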